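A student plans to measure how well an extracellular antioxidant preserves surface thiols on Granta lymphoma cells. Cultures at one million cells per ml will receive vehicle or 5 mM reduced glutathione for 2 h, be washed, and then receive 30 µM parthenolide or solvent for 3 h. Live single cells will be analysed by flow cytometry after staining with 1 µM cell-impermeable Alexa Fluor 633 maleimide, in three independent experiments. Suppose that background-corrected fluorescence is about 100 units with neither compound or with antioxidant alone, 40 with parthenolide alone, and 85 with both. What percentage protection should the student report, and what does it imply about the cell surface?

Parthenolide removes 60 units of signal, and pretreatment preserves 45 of them. Since the dye is impermeable and you gate on live cells, those units should mainly represent accessible surface thiols. The interpretation then depends on where the glutathione goes.

Most leaves in the wash, but any remainder could capture parthenolide in solution. Just 0.6% carryover would equal the 30 µM drug, although at such concentrations the reaction is fairly slow, and substantial scavenging would probably need more. Two washes, each diluting roughly fiftyfold, would leave only about 2 µM. Carryover is thus a concern after a single loose aspiration, but unlikely after proper washing. Glutathione reaching the staining step would consume the 1 µM maleimide, and the antioxidant-only value of 100 argues against that.

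Some glutathione could also be broken down outside the cell or release cysteine from medium cystine, feeding intracellular synthesis. If this simply raised surface thiols enough to offset the loss, you would expect antioxidant alone to read well above 100, and it does not. Better internal buffering during the challenge remains possible. However, the cellular pool is roughly a few nanomoles per million cells, against 30 nanomoles of drug, so even doubling it would remove little of the total dose. It could influence how the cells respond without making the surface measurement wrong.

The student should report 75% protection, calculated as (85 − 40)/(100 − 40), with surface signal maintained at 85% of control. This means that glutathione pretreatment prevents most of the parthenolide-induced loss of accessible surface thiols. It does not show whether the lost thiols were alkylated, oxidised or removed from the surface, or that glutathione acted exclusively outside the cell. That last claim would need intracellular glutathione measurements, along with a thiol assay of the final wash.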